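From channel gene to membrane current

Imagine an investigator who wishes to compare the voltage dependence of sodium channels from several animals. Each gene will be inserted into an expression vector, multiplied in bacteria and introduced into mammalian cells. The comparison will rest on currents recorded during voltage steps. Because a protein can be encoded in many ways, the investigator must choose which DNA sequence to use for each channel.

Retain any sequence that remains correct after preparation-scale regrowth. When a gene rearranges even in a strain for unstable DNA at 30 °C, and a same-backbone control does not, routine codon optimization is an unreliable remedy. Poison frog NaV1.4 genes in pcDNA3.1 still recombine after it, yet are stable and functional when recoded for maximum divergence. Neither the cause nor the reach of this fix is established. For such a gene, alter as many bases as possible without changing the protein, synthesize it without further optimization, and confirm stability and function.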